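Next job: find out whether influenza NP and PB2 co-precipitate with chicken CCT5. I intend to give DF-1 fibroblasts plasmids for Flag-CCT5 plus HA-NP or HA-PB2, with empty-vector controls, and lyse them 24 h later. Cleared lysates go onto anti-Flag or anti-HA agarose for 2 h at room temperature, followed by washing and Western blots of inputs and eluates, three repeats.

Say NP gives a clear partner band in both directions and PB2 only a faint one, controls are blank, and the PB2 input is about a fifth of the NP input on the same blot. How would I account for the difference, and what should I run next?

Abundance is the first thing to weigh. With a fifth as much PB2, there is less prey in the Flag pull-down and less bait in the HA pull-down, so both partner bands could be about fivefold weaker with identical binding, provided the beads are not saturated. The shared tag makes the inputs broadly comparable. PB2 is larger and may transfer less efficiently, but that largely cancels when each eluate is divided by its own input.

NP also oligomerises and binds RNA, so one contact with CCT5 could bring down several HA tags, or RNA could bridge the proteins. That would not cancel against input, although it only needs invoking if NP's advantage clearly exceeds fivefold.

I would report that both proteins co-precipitate with CCT5, and that the faint PB2 band is most likely due to its lower level in the lysate. It is not evidence of weaker binding. Next, reduce the NP plasmid, making up the DNA with empty vector, until the HA inputs match and Flag-CCT5 is equal. Repeat both pull-downs with and without RNase, and quantify partner recovery relative to input and captured bait on unsaturated exposures. I expect the gap to narrow substantially.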